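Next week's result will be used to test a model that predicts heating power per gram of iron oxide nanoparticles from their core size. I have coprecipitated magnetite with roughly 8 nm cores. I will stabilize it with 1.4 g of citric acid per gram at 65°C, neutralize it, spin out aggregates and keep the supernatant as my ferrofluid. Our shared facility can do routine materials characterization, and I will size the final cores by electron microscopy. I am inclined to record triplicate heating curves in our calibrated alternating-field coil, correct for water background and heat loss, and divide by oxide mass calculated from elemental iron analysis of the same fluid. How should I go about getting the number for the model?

Heating power per gram is a ratio, so both the heat and the mass must belong to the particles. Coil warmth and heating of the liquid could mimic particle heating, but the water blank covers the first, and eddy currents in a small sample of dilute salt are weak at typical coil frequencies. With heat loss corrected, the numerator should be sound.

Clustering could change magnetic relaxation without changing the core size seen by microscopy. However, 8 nm cores have dipolar energies below thermal energy, neutralized citrate makes them repel, and the spin removes large aggregates. Oxidation to maghemite could lower magnetization somewhat, but it only moves the iron mass fraction from 72% to 70%. Neither warrants changing the preparation.

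The citric acid matters more, because warm citric acid dissolves iron oxides as well as coating them. A gram of magnetite contains 13 mmol of iron, and 1.4 g of acid is 7.3 mmol. These cores offer about 145 square metres per gram, which at roughly two molecules per square nanometre binds only 0.5 mmol. The excess could complex about half the iron at one-to-one stoichiometry, although actual dissolution depends on time and pH. Iron citrate can remain soluble after neutralization and will stay in the retained supernatant. Elemental analysis counts it as oxide, yet it gives essentially no heat. If 30% of the iron were dissolved, the result would be 30% low, with agreeing triplicates and normal-looking micrographs.

Dissolved iron is therefore a likely source of underestimation, though its size is uncertain. Before measuring, wash the ferrofluid by ultrafiltration into dilute neutral citrate, using a membrane that retains the cores. Then confirm that a particle-free filtrate of the final fluid holds a negligible share of its iron. Take the heating curves, elemental iron and core sizes from that washed fluid, and give the model watts per gram of particulate oxide at the stated field amplitude and frequency.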